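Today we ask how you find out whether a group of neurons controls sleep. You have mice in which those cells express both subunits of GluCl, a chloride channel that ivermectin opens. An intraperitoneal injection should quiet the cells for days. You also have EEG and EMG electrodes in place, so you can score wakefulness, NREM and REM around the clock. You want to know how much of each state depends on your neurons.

Most of you would compare ivermectin with vehicle in the same mice. But the drug reaches the whole animal. At 10 mg/kg, it can keep a mouse awake and cut both NREM and REM even when there is no working channel. Irrelevant neurons then look sleep-promoting, and a wake-promoting role can be hidden. Adding mice won't help, because the drug acts on them too.

So the dose is your biggest decision, and you have little room. Expect 5 mg/kg to be your best candidate for silencing cells while sparing control sleep. At 2.5, you may see no sleep change even with both subunits.

First, make control mice with the same surgery but only the β subunit, which cannot form a channel alone.

Second, record them for 24 hours at baseline and at least 48 hours after each candidate dose, beginning at 5 mg/kg. Discard any dose that moves any state. A nonsignificant result isn't enough: the confidence intervals must exclude changes of the size you are looking for.

Third, show that this dose silences your cells on the second day, by electrophysiology or by c-Fos with a cell-type marker.

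Fourth, give both groups vehicle and then ivermectin at the same circadian time, recording four days after each. Keep each day's light and dark phases separate, since an effect may arrive late and in only one phase.

Fifth, calculate ivermectin minus vehicle in the two-subunit mice, and subtract the same quantity in controls. That is your silencing effect, and you test it with the group × treatment interaction.

Sixth, repeat the drug-only control under any key challenge, such as sleep deprivation. Sparing ordinary sleep doesn't guarantee sparing recovery sleep.

The evidence for these doses is thin and assumes propylene glycol as vehicle. Recheck them for another strain, route, vehicle, channel variant or cell type, and never transfer them to other ligands.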